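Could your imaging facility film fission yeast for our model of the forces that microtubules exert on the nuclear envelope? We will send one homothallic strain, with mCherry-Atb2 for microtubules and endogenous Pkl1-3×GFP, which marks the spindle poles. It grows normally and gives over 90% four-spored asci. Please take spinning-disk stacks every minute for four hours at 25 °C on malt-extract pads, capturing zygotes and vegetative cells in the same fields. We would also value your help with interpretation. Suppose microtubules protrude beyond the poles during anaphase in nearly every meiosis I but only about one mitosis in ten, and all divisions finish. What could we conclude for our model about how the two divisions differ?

The strain carries two tagged proteins into both kinds of division. Tagged Atb2 can alter microtubule dynamics, while Pkl1 is a kinesin-14 that helps anchor minus ends at the spindle pole bodies. When that anchoring fails, outward sliding can push minus ends past the poles and deform the envelope. The pole marker is therefore a protein whose impairment could produce the very feature being measured.

On malt extract, some cells keep dividing while others starve, mate and fuse their nuclei. Sharing fields largely equalizes temperature and illumination, making those poor explanations for the contrast. Minute intervals could miss brief protrusions, but are unlikely to create such a large gap. Cytoplasmic astral microtubules could confuse scoring, although their angles and movement should usually distinguish them from extensions along the spindle axis.

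The tagged Pkl1 must then reach the poles and hold microtubules there. Fluorescence at the poles demonstrates arrival, but not anchoring. Because the strain is homothallic, both mating partners supply the same fusion, with no untagged copy in the zygote. A partly impaired protein might suffice in mitosis yet fail in meiosis I, where spindle duration, loading and protein levels may differ. The vegetative cells consequently do not control for the tag, and their occasional protrusions could themselves reflect mild impairment.

Afterwards, the divisions finish and the nuclei become spores. That offers little reassurance, because cells can grow and sporulate despite compromised Pkl1 function. Four-spored asci do not measure anchoring strength. Passed into the model, the protrusions could thus become a supposedly normal meiotic force when they actually reflect greater meiotic sensitivity to the fusion.

I would conclude only that meiosis I produces more protrusions in this tagged strain, and would not yet fit different forces to the two divisions. The filming should go ahead with one control, a strain with untagged Pkl1, the same mCherry-Atb2 and an independent pole marker such as Sid4-GFP. Persistence of the contrast there would support a natural difference. I am confident this control is needed, although a tag effect remains a substantial risk rather than a demonstrated cause.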